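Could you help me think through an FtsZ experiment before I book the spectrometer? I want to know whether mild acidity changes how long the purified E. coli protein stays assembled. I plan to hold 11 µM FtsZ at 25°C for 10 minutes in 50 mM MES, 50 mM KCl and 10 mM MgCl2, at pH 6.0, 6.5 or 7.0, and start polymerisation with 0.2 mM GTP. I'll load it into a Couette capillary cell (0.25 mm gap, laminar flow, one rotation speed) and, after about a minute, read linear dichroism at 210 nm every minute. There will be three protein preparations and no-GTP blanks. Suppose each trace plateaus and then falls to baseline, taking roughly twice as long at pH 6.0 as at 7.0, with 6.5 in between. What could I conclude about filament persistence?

Let's start with what flow dichroism assumes. It grew up on DNA, which is long enough to align and stays intact while we watch. FtsZ filaments align too, but they exchange subunits within seconds and burn GTP. We have about 18 GTP per subunit, so a plateau followed by a fall most naturally marks the fuel running low.

Could shear set that timing? It might shorten filaments, but it would have to alter GTP consumption very differently across the buffers to create a twofold gap. With identical laminar flow and filaments that already renew themselves rapidly, that is unlikely.

Could bundling fool us? Acidity may give stiffer bundles that align better, so we shouldn't read plateau height as polymer mass. However, a stronger signal would delay a distinct collapse only slightly, and we can time the half-fall of each normalised trace from GTP addition.

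We could therefore conclude that, under these conditions, the assembled population persists about twice as long at pH 6.0 as at 7.0, with 6.5 intermediate. Slower GTP turnover is the likeliest explanation, which a phosphate assay could confirm. The traces time the whole population, so they don't give the lifetime of an individual filament.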